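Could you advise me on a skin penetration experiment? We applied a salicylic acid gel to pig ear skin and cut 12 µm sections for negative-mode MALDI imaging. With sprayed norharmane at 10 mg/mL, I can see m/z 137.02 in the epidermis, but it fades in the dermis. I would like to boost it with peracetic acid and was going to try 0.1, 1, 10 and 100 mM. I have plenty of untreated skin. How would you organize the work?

Replace that series with 0, 2, 3.5, 5 and 7 mM. Yours jumps over the likely benefit around 5 mM: expect almost nothing at 1 mM and a loss by 10 mM, as the crystals coarsen. Spray each mixture over three dried salicylate droplets on untreated dermis, then compare raw intensities against the zero. Look at those same sections under polarized light, since glass crystallizes the matrix differently. Keep the mixture that clearly beats the scatter and coats finely and evenly, taking the weaker if two match. Evidence is sparse, and skin could shift the peak.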